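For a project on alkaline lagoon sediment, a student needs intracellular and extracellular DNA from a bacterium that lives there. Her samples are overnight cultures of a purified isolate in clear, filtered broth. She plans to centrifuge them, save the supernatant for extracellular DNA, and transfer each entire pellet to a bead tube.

**1. What should she do with each pellet?**

She should bead-beat all of it, as planned.

**2. When would that be risky?**

Environmental solids can cost more DNA than their attached cells contribute, even at ordinary loads. They may help in soil, compost or sludge yet ruin recovery from sediment. Findings vary, so each matrix needs checking with whole-cell spikes, with and without solids.

**3. Why can she proceed?**

Her cells grew in filtered broth, so the pellet contains no sediment. A preliminary slow spin would only risk losing cells.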